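Calcein-AM doesn't glow until a cell's esterases cut it. Because a pump expels the dye, we usually take bright cells to be poor pumpers. But gut organoids from microbially colonized animals can be brighter even though the tissue expresses more pump, possibly because colonization also raises the esterases.

Now take porous silica particles labelled with fluorescein. Coat them with the polymer PEG-PEI and they can lose most of their brightness, perhaps because the coating traps protons. You would think you had fewer particles. One reading goes up and one goes down, but in each the treatment seems to reach the reporter directly.

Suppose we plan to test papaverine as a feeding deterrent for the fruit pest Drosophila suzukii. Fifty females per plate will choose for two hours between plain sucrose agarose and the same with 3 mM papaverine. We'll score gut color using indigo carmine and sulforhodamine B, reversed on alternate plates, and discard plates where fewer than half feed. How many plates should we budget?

Before counting plates, notice that our treatment is mixed with our reporter. If it changes how much signal an event gives, every replicate repeats the error. Papaverine sits beside the food dye as the polymer sits beside fluorescein, though I claim no shared chemistry.

In the standard fly assay, papaverine food makes indigo carmine harder to see over time, and nobody knows why. We should suspect that in this species too. Hidden blue meals would flatter the deterrent and make usable plates fail our cutoff, distorting both numbers on which the budget rests.

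So compare each dye in food with and without 3 mM papaverine, fresh and after the full storage and feeding time. Feed each dyed food alone and dissect the guts, reading them alongside that fly-free comparison, since faint guts can also mean low intake. Plan on 0.5 mg/mL sulforhodamine B in all papaverine food and 0.25 mg/mL indigo carmine in plain sucrose, without reversal. Set your plate number from a pilot run that way, and add sucrose-only plates to measure dye preference.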